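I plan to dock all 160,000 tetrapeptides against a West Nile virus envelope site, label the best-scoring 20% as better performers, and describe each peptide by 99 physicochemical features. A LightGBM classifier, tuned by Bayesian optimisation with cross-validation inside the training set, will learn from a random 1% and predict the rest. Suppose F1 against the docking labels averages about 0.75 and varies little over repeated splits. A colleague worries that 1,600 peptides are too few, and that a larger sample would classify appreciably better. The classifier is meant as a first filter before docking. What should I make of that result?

Your 1,600 peptides include roughly 320 better performers, and tetrapeptides offer only 80 residue-position combinations, each seen about 80 times. That is ample for learning the main effects of size, charge and aromaticity. Steady F1 shows that the particular sample hardly matters, although it doesn't prove a plateau. More data would probably add a few points, but much of the remaining error is likely to involve peptides near the cutoff and pose-specific effects that your features describe poorly. Such a gain would matter little when the survivors get docked anyway. An F1 of 0.75, against about 0.2 for random selection, makes this a useful first filter, and 1% is a reasonable training size.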